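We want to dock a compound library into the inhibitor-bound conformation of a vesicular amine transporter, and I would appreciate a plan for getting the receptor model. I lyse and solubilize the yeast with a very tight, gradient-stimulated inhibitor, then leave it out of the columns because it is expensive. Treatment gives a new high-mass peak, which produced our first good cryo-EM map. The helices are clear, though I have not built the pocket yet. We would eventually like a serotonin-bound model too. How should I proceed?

Hold the docking until you have a map from protein dosed after purification. Tight binding in energized membranes does not guarantee binding in lysate or retention through columns. Your map could show an empty transporter facing the other way, which would send the whole screen against the wrong cavity.

1. Incubate the purified high-mass fraction with 100 µM inhibitor, in molar excess, for two hours on ice. This matters most, and it can work with no gradient present. A tight, hydrophobic drug may then survive one drug-free sizing run and concentration, sparing your stock.
2. For serotonin, use a separate aliquot confirmed to be empty. Add 1–10 mM for an hour on ice, and freeze without removing it.
3. Overlay sizing traces from treated and untreated extractions to decide whether the early dose is worth its cost. A shift does not demonstrate occupancy.
4. Identify the new peak by its color, gel bands and mass spectrometry searched against yeast proteins. What looks like an oligomer may be your transporter attached to a host complex.
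5. Keep such a complex if it is homogeneous, since its mass helps alignment. In that case, dose during extraction to obtain the particle and again afterward to fill the site.
6. Freeze grids with and without the second dose, and compare both pocket and conformation. Begin your existing map with an empty, resting-state model, adding ligand only where density supports it.
7. Test any partner by colocalization and co-immunoprecipitation, and look for distortion against partner-free structures.

Then dock into the model with demonstrated occupancy. This advice rests on one truncated transporter in one host, dosed late only within a complex, and experience elsewhere is mixed. Treat the concentrations as starting values and step 6 as the test for your protein.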